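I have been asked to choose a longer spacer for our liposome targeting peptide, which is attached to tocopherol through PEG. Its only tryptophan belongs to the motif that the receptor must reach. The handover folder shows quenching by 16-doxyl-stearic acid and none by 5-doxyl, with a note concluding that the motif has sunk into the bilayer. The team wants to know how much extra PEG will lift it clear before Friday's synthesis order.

Before sizing a spacer, I need to know whether anything needs lifting. A sunken tryptophan should usually feel the shallow probe as well. The 16-doxyl group can swing up to the interface, which probably lets it quench residues sitting in water. Taking its nominal depth could put my starting point 1–2 nm too low, so these curves cannot set a spacer length.

The deciding measurement is water access. I will add acrylamide to the conjugate with and without liposomes, excite at 290 nm, and obtain Ksv from I₀/I = 1 + Ksv[Q], where I₀/I is unquenched over quenched intensity and [Q] is acrylamide concentration. Untagged peptide will show how much Ksv falls without anchoring. I will also look for the bluer, brighter emission expected on burial. Since detached peptide would seem accessible too, I need a separate binding curve from di-8-ANEPPS-labeled liposomes.

If the conjugate binds, keeps most of its Ksv and shows no blue shift, burial is no reason to reorder. I will redesign on those grounds only if strong protection and the spectra agree.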